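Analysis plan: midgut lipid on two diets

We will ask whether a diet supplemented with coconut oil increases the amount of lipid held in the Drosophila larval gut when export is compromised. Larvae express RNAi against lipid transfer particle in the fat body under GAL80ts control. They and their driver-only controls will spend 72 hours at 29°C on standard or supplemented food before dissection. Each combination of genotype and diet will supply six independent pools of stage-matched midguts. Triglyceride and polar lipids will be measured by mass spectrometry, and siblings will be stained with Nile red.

We will use the single 72-hour harvest as the primary endpoint. A late harvest would be misleading if export were blocked with dominant-negative dynamin, because droplets in those guts accumulate by about 6 hours and are strongly reduced by 24. Our intervention is depletion of lipid transfer particle, which causes sustained retention, so no early sampling window is required.

Total triglyceride in spare guts from each group will set the amount of internal standard. For each pool, we will divide triglyceride by polar lipid and take the logarithm. We will fit a linear model containing genotype, diet and their interaction, with the pool as the unit of replication. The interaction will test whether supplementation changes the fold increase caused by knockdown. Estimates will be back-transformed and reported with 95% confidence intervals.

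Knockdown will be verified in siblings. Staining will serve as qualitative confirmation and will not be used to estimate fold changes. With depletion confirmed, triglyceride above the diet-matched control will be interpreted as retention.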